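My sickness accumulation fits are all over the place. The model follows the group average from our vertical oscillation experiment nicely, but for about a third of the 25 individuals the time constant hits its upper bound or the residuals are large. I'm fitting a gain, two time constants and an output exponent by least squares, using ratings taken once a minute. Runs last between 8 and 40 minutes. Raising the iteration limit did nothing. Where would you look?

My best bet is that the individual runs can't constrain four parameters. If someone stops while their ratings are still climbing, a larger gain with a longer time constant gives almost the same curve, so the optimiser slides to the bound. The exponent also trades off against the fast time constant, since both shape the onset. More iterations won't help.

To check, fix the slow time constant at values from about 2 to 60 minutes, refit the rest and plot the error. A flat valley confirms it, particularly if the affected people have short runs or barely any symptoms. Then fix the exponent and fast time constant at the group values, and fit only gain and slow time constant, in log space from about 20 starting points. For the shortest runs, fit gain alone.

Large residuals need a separate look, because poorly constrained models usually still fit well. If multiple starts cure them, you had local minima. Otherwise, plot them against time. A sawtooth within about half a point is just integer ratings and can be left, or handled with an ordinal likelihood. A long flat stretch followed by a jump suggests a threshold or uneven scale steps, so try a sigmoid output in place of the exponent. If the jump is from mild nausea to retching or vomiting, though, it's probably real. That can happen within seconds, and a model that settles towards a plateau can't follow it, so fit up to nausea onset and report the escalation separately. A rise and then a fall during constant motion suggests habituation, which needs an adaptation term.

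Also check what happens after people drop out. Carrying their last rating forward creates a false plateau, while averaging only those remaining biases the curve downwards. Fit only observed ratings, and if your average has either problem, get the group values from a joint fit with individual gains.

If the fits remain unstable, use a hierarchical model across all 25, so short runs borrow information from long ones. Before interpreting individual time constants, simulate rounded, noisy ratings with your actual stopping rule and see whether you can recover the values you put in.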